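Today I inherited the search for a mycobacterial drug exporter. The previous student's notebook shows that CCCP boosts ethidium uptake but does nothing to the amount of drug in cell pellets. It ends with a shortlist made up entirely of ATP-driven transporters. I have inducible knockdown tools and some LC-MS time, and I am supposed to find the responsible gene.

I must put proton-driven pumps back on that shortlist. CCCP can raise ethidium while missing another drug's efflux. Evidence on how often is thin, so I will test candidates genetically.

I will deplete each, fix half the culture with 4% paraformaldehyde for an hour, and measure drug accumulation. Depleted divided by undepleted accumulation should exceed one only in live cells for efflux, but in fixed cells too for leakiness. Then I will restore active or inactive protein at similar levels. Reversal by the active form alone would support efflux.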